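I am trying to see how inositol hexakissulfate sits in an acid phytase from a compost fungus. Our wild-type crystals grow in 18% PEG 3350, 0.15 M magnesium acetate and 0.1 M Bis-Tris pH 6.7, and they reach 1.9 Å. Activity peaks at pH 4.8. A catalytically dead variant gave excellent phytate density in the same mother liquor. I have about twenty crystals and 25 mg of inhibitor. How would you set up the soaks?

Find the pH at which the inhibitor is most potent, and both soak and cryoprotect there, using concentrated buffer and nearly saturating ligand. Adding it to your mother liquor could leave the site empty, because such analogues can weaken roughly a hundredfold across 2.5 pH units. One plausible reason is that phytate can accept protons, whereas sulfate esters remain charged and may need neighboring carboxylates to be protonated. Neither your phytate complex nor the activity peak identifies the right pH.

1. Determine IC50 at pH 6.7, 5.7, 4.8, 3.8 and 3.0, wherever activity is measurable, holding phytate concentration constant.
2. Measure Km at each pH and, for competitive inhibition, calculate Ki = IC50/(1 + [S]/Km). Estimate occupancy at inhibitor concentration [L] as [L]/([L] + Ki). This is optimistic, since competing ions and lattice contacts can weaken binding. If binding is already tight under growth conditions, skip the pH change.
3. Keep your growth recipe, but prepare a fresh soak at the most inhibitory pH that a spare crystal tolerates. Buffer it heavily so that neither carryover nor ligand moves the pH.
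4. If pH 3.0 is best, start with 0.6 M glycine pH 3.0, 20% PEG 3350, 20% glycerol and 9 mM inhibitor, diluted from a 30 mM stock warmed to 42 °C. Soak for 10–25 minutes at 16 °C.
5. Cryoprotect by raising PEG to 22% and glycerol to 30%, changing nothing else. If diffraction deteriorates, shorten the exposure or lower the pH in stages.
6. Inspect omit maps for the entire molecule, orienting it by its axial sulfate. An isolated tetrahedral peak suggests free phosphate or sulfate. For an empty site, reconsider pH before longer soaks or cocrystallization.

This recipe has limited support, and leaving out the divalent salt may contribute to its effect. Assay with and without magnesium acetate to check that for your enzyme.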